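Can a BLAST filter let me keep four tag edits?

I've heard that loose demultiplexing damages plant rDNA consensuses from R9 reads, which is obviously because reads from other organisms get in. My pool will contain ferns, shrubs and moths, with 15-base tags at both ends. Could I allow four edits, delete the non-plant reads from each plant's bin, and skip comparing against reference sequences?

Loosening the match and cleaning up afterward buys depth at the cost of mixed samples, and without cleanup, plant consensus error rises roughly tenfold. Foreign reads are probably responsible, but that isn't settled, so removing them may not restore accuracy. Your filter would also pass reads from other plants.

To qualify the shortcut, run it at two, three and four edits, comparing misassignment and equal-depth consensus error against independent references. Until it passes, require both tags within two edits, and sequence enough for 100 filtered reads per plant, with 30 as the minimum.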